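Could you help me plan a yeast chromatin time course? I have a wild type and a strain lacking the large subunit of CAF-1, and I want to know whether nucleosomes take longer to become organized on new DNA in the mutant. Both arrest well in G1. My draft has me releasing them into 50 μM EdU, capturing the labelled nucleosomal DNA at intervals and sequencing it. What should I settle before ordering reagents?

Settle the label first. That dose suits wild type, yet it can trigger the checkpoint and badly disrupt replication in cac1Δ, which otherwise has roughly normal timing. Identical treatment therefore does not guarantee a fair comparison. Order ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate, and mark new DNA by mass in both strains.

Grow the cultures in this heavy medium at 30°C until uniformly labelled. Give them alpha factor for 90 minutes, then filter, wash and continue the arrest for an hour in light rich medium. Release at 23°C into light medium without EdU, fixing at roughly five-minute intervals between 33 and 60 minutes, and at 80.

Purify MNase-digested DNA and band it in CsCl (1.4 g per gram of Tris-EDTA). Dialyse and sequence the replicated heavy-light and unreplicated heavy-heavy pools. Once you see similar spreading from origins in both strains, compare promoter-aligned nucleosomes between pools.

You will miss about the first five minutes of maturation. The EdU sensitivity is only qualitatively documented, and you can check it by following DNA content and checkpoint activation with and without label.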